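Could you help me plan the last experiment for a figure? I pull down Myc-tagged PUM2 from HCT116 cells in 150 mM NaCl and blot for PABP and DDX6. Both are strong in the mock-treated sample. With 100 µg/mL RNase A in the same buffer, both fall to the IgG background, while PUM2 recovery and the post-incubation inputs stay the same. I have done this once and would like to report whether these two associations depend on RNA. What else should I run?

Keep your present conditions and replicate the experiment. This assay can mislead when a partner survives digestion at 150 mM NaCl, since a compact particle may be shielding the RNA that holds it. That outcome calls for further digests at 450 and 600 mM with matched controls. Both of your partners already come off at 150 mM, so the enzyme is reaching the relevant RNA and extra salt conditions are unnecessary.

1. Prepare fresh lysates until you have about four independent experiments.
2. Split each into RNase and mock samples, incubating and washing them identically. Keep the IgG control and the post-incubation inputs.
3. Measure PUM2, PABP and DDX6 within the linear range of detection, and subtract background.
4. Normalize each partner to recovered PUM2, then divide the RNase value by the mock value. Plot every replicate.

If the loss repeats, report that both associations are RNA-dependent under these conditions, consistent with accessible RNA bridges. Your steady bait recovery and inputs support that reading, because they argue against failed capture or protein degradation.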